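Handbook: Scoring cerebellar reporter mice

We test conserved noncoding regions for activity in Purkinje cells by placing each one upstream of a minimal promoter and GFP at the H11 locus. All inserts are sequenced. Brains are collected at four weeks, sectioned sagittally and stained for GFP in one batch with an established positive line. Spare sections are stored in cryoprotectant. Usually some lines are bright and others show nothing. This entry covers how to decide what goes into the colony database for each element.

Entering every dark line as "inactive" can mislabel a working enhancer and overlook a damaged cerebellum. A line whose Purkinje cells have disappeared or changed identity can be dark whatever its enhancer can do. Sequencing, the common locus and the positive line say nothing about those cells in that line, and staining more mice for GFP leaves the same gap.

1. Stain spare sections for calbindin and GFP together, using primaries from different hosts and well-separated fluorophores. This step matters most, because calbindin identifies Purkinje cells without relying on the transgene.

2. Include several age-matched mice per line and the positive line. The controls define normal calbindin brightness and cell density.

3. Find the Purkinje layer by its position between the molecular and granular layers, since other neurons also make calbindin. Image matched lobules through the section thickness and score both channels for every mouse.

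4. Assign a category. GFP in calbindin-positive Purkinje cells means active. A normal calbindin pattern without GFP means no detectable activity at four weeks. Absence of both means inconclusive, because there may have been no Purkinje cells to report from.

5. When both are absent, inspect the hippocampus or striatum on the same section. Calbindin there argues against a failed stain, while a wholly blank section needs restaining. Follow up a local loss with PCP4 staining, a nuclear stain, cerebellar morphology and an independently derived line. Missing calbindin alone proves neither that cells died nor that the element is responsible.

6. Record the three categories separately. Calculate the success rate as active lines divided by all lines tested, since omitting unresolved lines can inflate it.

7. Give animal counts and state what was seen, such as "Neither GFP nor calbindin was detected in the Purkinje layer; activity is undetermined." Annotate older GFP-only negatives to say that the cells were not checked.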